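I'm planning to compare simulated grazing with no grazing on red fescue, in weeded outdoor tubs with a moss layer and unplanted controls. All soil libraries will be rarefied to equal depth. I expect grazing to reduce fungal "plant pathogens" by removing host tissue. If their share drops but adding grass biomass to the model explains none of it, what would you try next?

Most people would ask about unequal sequencing depth, but your rarefaction covers that.

I'd look at how much your response variable lets in. A signal that several things can produce overstates the one you care about, and the extras can mimic your prediction. An antibody for DNA:RNA hybrids, for instance, also detects double-stranded RNA, which can rise and fall across bacterial strains just as hybrids should.

"Plant pathogen" similarly takes in parasites of moss. They would make the fescue's burden look heavier, and their decline would pass for relief from disease.

Before trying another mechanism, establish whose pathogens fell. One taxon, probably on moss, can account for most of such a drop. Pulling weeds doesn't remove its host, and unplanted tubs may lack it simply because conditions differ. Rank taxa by their contribution, check the top ones' hosts, and refit without them. If a moss specialist leads, test it against moss cover and sequence moss and fescue separately, which should show where it lives.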